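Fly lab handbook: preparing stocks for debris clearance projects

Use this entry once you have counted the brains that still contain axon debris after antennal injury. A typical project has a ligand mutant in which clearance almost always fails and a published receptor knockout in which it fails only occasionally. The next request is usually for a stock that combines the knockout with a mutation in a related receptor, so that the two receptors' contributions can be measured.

Most people start recombining at once, which can waste months if the published knockout still makes protein. Leftover receptor can produce the same mild defect as a backup receptor would. Work in this order.

1. Look up the lesion. Promoter damage can leave some expression, even when the allele is severe in other tissues.
2. Blot injured brains beside wild type and, if available, a confirmed null, which exposes cross-reacting bands. Check the epitope, because C-terminal antibodies overlook N-terminal fragments. Transcript levels cannot establish protein loss.
3. If doubt remains, remove the coding region or disrupt an essential exon common to all isoforms, then confirm that the protein is gone. This matters most, since every later cross depends on it.
4. Measure how often and how badly clearance fails in the new null, published knockout, ligand null and wild type in one experiment, so that they are comparable. Use a second marker and a deficiency to guard against labeling and background effects.
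5. Build the combined stock, using the verified null, only if a gap remains. Otherwise there is no shortfall for another receptor to explain.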